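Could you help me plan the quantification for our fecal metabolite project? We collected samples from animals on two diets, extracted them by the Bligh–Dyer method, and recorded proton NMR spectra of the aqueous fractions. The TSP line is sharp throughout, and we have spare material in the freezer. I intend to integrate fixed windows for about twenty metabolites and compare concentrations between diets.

First overlay the spectra at equal scale and enlarge 1–5 ppm. These extracts can retain broad background, probably macromolecular, despite sharp TSP. Each integral then gains mean background height times window width, an error that varies by sample and survives normalization. Flat, consistent baselines need no correction.

If the baselines fan apart, prepare fecal water from your spare material. Rinse 3 kDa filters ten times to remove glycerol, then spin the samples at 14,000 × g for 30 minutes at 4 °C. Use that preparation for the whole comparison.

If you cannot filter everything, filter matched aliquots from both diets as references. In each phased, unfiltered spectrum, subtract from every point the minimum within W Hz on either side. Then subtract the mean of the result's first sixteenth, which must be signal-free. Try widths around 175 Hz, and apply the one best matching the filtered baselines to all samples. Exclude the widened water region and integrate again.

Trust differences that persist at neighboring widths and in the filtrates. Accuracy remains unproven, so check key metabolites by standard addition.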